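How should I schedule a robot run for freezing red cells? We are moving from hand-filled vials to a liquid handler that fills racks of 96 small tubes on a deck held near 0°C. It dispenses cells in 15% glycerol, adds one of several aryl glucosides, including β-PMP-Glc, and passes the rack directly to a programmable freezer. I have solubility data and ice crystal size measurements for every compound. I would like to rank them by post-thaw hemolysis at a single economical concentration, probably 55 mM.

Add a timed room-temperature step before the freezer. Your present schedule could make a protective compound look damaging. Expect 110 mM β-PMP-Glc to add roughly 10–20 points of integrity after 5–10 warm minutes, but to subtract that much if the cells stay cold or freeze immediately. Slow uptake or membrane interaction might explain this, although the mechanism is unsettled.

1. Bring cells and solutions to room temperature and program 10 minutes between addition and cooling. Use small, staggered batches so the first column does not wait much longer than the last.
2. For each compound, run warm and chilled racks with waits of 0, 5, 10 and 30 minutes. Put glycerol-only tubes in every rack. Avoid queues, since the benefit can fade by half an hour.
3. Drop the single-dose design. β-PMP-Glc can be worse than no additive at 55 mM despite helping at 110 mM, while its bromophenyl analogue does best nearer 30 mM. Test above and below each starting dose.
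4. Nucleate every tube at −5°C and hold for five minutes. Ramp at 1°C/min to −40 or −50°C before moving to −80°C. Moving sooner speeds freezing, which helps the controls and can conceal protection.
5. Thaw some companion tubes just before that move to see when damage occurs.
6. Thaw at 37°C and measure hematocrit and hemoglobin (Hb). Percent intact equals 100 × [1 − (1 − hematocrit) × supernatant Hb / total Hb], entering hematocrit as a fraction.
7. Rank by improvement over the same rack's controls, then check the leaders for methemoglobin. Your crystal measurements cannot replace this, as a strong ice inhibitor can still reduce recovery.

The timing guidance rests on one compound in small samples with the glycerol left in. Step 2 tells you whether it holds for your compounds and tubes.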